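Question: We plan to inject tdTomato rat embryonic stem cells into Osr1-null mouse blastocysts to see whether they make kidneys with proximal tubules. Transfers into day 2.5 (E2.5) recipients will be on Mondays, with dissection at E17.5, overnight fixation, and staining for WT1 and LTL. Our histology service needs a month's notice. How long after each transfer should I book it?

Best answer: Your booking hangs on a single harvest, days after the event you care about. Whenever something can be lost during such a wait, the endpoint understates it. MRI tracing has this problem: manganese injected into mouse cortex brightens some targets within hours, but they fade by the next day, probably as clearance overtakes supply.

What you stand to lose is the successful embryos. Rat cells colonise mouse kidneys poorly, and rescue takes about 30–40% rat cells in the tail. Embryos with that much reportedly don't live past E14.5, probably because of heart defects. Both figures are approximate, but at E17.5 you should expect weak chimeras without kidneys, and you might blame a perfectly capable line.

Dissect at E13.5 instead, on the Friday eleven days after transfer, since E14.5 leaves no margin. Record viability and genotype, measure tdTomato cells in dissociated tail by flow cytometry, and plot kidney number against that percentage. To get your tubules, grow the kidneys on filters in DMEM with 10% serum for five to seven days. You will then fix on days 16–18 after transfer, so book histology for days 17–19.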